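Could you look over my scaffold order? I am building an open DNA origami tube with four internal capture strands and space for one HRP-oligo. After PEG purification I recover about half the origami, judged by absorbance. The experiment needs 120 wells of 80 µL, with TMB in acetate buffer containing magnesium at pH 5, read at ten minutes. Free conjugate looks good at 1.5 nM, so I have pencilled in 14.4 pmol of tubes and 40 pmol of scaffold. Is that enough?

It may be far too little. Your sum treats a mole of tubes as a mole of free enzyme, and that needs measuring before you commit.

Absorbance counts unoccupied tubes, and confinement might also slow HRP. At pH 5, tubes like yours can deliver only about a fifth of the free rate with oPD, and less with TMB. However, HRP in highly loaded closed cages can turn over ABTS nine or ten times faster than free enzyme at pH 7.5. Which difference explains these mixed results is untested, so let your own construct decide.

1. Keep the four capture strands and make a few small, independent loadings. Alongside them, load and purify tubes lacking capture strands. Any activity there warns of free HRP surviving the PEG step, which could swamp the real signal.

2. Assay loaded tubes at 0.15, 0.45, 1.5, 7.5, 15, 30 and 60 nM in your TMB mixture. Compare them with 1.5 nM conjugate mixed with empty, non-capturing tubes. Match the pH, salts and any solvent from the TMB stock.

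3. Subtract blanks and take initial slopes. Divide the slope per nM of tubes by the slope per nM of conjugate to obtain r.

4. Plan on 1.5/r nM tubes, with no further occupancy correction. Check that this gives the colour you want at ten minutes. Raising TMB is unlikely to make up a deficit.

5. Order (14.4/r + pmol for pilots and repeats) / 0.5 pmol of scaffold. Each pilot series, at one well per concentration, uses about 9 pmol of loaded tubes, and the controls need their own material.

If purchasing cannot wait, you could allow for 15–30 nM tubes. That means 144–288 pmol in the wells, or roughly 290–580 pmol of scaffold before pilots and repeats. This is an unmeasured allowance for a poor outcome, so replace it as soon as you have r.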